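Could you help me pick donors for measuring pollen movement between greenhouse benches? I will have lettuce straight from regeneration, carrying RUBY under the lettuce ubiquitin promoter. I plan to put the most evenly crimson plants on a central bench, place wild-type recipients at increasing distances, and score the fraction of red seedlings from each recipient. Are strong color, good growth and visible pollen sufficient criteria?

No, your donors must also be able to sire seed. Evenly crimson primary transformants can look excellent and make yellow pollen while failing as fathers, perhaps from the expense of making pigment. They also give only about 0–50 selfed seeds each. With such donors, an absence of red seedlings would tell you little about pollen movement.

1. Keep the patchy plants too, since they can have fully red offspring.
2. Wipe wild-type pollen onto the crimson plants' stigmas to obtain progeny, allowing for a small harvest.
3. At first bloom, tag about ten crossed and ten selfed heads each on a few crimson and green plants. Count filled seed two to three weeks later to plan the next sowing.
4. Raise red offspring. Some in that generation survive and self, but test each candidate by hand-pollinating wild type and scoring red seedlings.
5. Include those hand crosses as positive controls during the bench experiment.

Allow the extra generation, and stock the central bench only with plants that have sired red seedlings.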